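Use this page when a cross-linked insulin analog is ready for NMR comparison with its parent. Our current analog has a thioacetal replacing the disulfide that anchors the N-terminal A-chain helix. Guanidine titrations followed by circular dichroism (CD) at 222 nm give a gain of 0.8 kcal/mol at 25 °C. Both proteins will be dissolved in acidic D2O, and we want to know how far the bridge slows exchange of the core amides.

1. Check the parent for weak protection or broad resonances around the bridge. These mark a labile helix, even where the bridge is buried.
2. If you find them, expect core rates to change little. The fourfold slowing implied by CD is a probable ceiling, because a two-state fit can mistake a steadier helix for a steadier molecule.
3. Run identical schedules, crowded between one quarter and three times the parent's core half-life. Small differences require about 5% precision. Append late spectra, since the precedent is slim and substitutions in stable helices can agree with CD.
4. Take one-dimensional spectra immediately, then serial two-dimensional spectra. Amides near the bridge may gain more protection but vanish early.
5. Obtain PF = k_intrinsic/k_observed and, for rapid reclosing (EX2), ΔΔG = RT ln(PF_analog/PF_parent). Quote only the most protected sites as global, because others also exchange through local openings.
6. Match the CD conditions and check for dimers, which alter protection. Organic co-solvent weakens dimers but may hide local differences.
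7. Follow any shortfall with line widths, chemical shifts and proteolysis to test for segmental stabilization.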